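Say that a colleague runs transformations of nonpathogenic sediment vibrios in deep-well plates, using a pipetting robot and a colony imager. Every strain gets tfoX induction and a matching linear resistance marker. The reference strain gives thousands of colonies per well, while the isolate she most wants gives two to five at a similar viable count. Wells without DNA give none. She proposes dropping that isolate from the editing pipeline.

The counts are tiny but consistently above zero. That is the pattern in which adding qstR is worth testing, as strong transformers don't need it and complete failures aren't expected to respond. TfoX requires QstR as well, so inducing only tfoX can make a useful host look poor. She should fill the next plate with independent cultures expressing either tfoX or tfoX plus qstR, retain the reference and no-DNA wells, and compare resistant colonies per viable cell. If the pair performs much better, the isolate should stay in the pipeline with that plasmid.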